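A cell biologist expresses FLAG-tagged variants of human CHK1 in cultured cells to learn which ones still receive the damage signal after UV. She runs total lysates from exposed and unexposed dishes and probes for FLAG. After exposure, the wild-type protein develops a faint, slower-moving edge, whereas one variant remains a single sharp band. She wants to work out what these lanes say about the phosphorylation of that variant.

Each lane contains a mixture of molecules, and the tag antibody sees them all. If T is the amount of CHK1 loaded and f is the fraction slowed by phosphorylation, the upper band contains fT. It becomes visible only above a limit L, set partly by spillover from the main band. A missing shift therefore means only that f < L/T. Wild type shows that its own fraction exceeds this threshold, leaving the variant anywhere between zero and the threshold.

To lower the threshold, raise T by immunoprecipitation and reduce L with an antibody that ignores unphosphorylated protein. Precipitate the tag from about 10 mg of lysate protein, with and without UV, including wild type, S345A and empty vector. Blot equal portions for phospho-S345 and FLAG.

A reproducible induced phospho-band of any strength is positive. Its absence means "no detectable S345 phosphorylation" only with comparable recovery, a wild-type response and blank negative controls. Other sites remain untested.

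Support comes from limited fission yeast work, and the gain is unmeasured, so check your detection limit by diluting irradiated wild-type lysate.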